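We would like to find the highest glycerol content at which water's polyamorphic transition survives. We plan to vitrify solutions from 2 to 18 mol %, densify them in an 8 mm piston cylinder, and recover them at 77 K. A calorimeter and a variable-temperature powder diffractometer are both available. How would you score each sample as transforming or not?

Your series runs from a glass governed by water towards one governed by solute, and both kinds can be packed down and later expand. One may switch between two distinct states, while the other gradually recovers as it softens. If softening falls near the switching temperature, the start, finish and heat output can be nearly indistinguishable.

That is probably what happens in LiCl solutions. For glycerol it is a suspicion, but scoring by exotherm or halo shift could put your limit too high. Estimates lie around 10–15 mol %, and results across labs are mixed, so establish it for your own preparation.

I would score by whether the dense glass keeps a glass transition of its own. Add pure water and a more concentrated reference, then pressure-anneal everything to expose that feature. A route to try, borrowed from LiCl, is to warm to 175 K at 1.9 GPa, decompress at 140 K to 0.15 GPa, and quench. Confirm that the samples remain amorphous.

Heat each just past its first exotherm, anneal, cool and rescan. Start with 30 minutes at 128 K, although glycerol may need other temperatures. Two distinct glass transitions, the lower in the first scan, count as a yes. One large transition common to both scans and resembling the reference points to relaxation. A large rescan step by itself decides nothing.

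Finally, collect patterns about every 2 K, looking for coexisting halos or steady drift. Broad overlapping halos can pass for drift, so place the limit where the lower glass transition disappears and diffraction agrees.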